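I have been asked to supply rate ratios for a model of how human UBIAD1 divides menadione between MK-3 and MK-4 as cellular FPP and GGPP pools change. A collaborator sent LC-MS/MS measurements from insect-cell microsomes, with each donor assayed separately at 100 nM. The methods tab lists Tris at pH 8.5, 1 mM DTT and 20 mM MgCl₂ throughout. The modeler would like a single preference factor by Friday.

I could divide the MK-4 rate by the MK-3 rate, but that would build the buffer into the model. With this enzyme in microsomes, added magnesium depresses GGPP use, which is greatest without a supplement, and promotes FPP and GPP use up to 30 mM. At 20 mM, my numerator is probably lowered and my denominator raised. Identical buffers do not cancel that, and one concentration gives me no way to correct it.

I need fresh rates for both donors at 0, 0.1, 1, 10 and 30 mM added MgCl₂. I will express the MK-4 penalty as 1 − (rate with addition / rate at zero), then calculate the preference at each shared concentration and at the separate optima. The modeler gets those ratios, labeled by magnesium, to see whether the predictions survive the range.

I cannot call zero physiological, or even metal-free, since microsomes carry residual Mg²⁺. The evidence across labs is also mixed, so I will ask for a pH check on this preparation and repeat both checks on any replacement.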